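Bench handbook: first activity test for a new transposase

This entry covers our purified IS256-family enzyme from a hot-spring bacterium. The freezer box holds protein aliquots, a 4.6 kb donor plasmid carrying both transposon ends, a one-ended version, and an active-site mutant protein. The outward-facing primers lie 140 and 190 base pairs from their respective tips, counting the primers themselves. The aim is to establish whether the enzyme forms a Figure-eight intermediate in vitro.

1. **Linearize the donor before adding protein.** Cut once in the backbone, preserve both ends and their flanks, and verify the digest. Uncut plasmid is tempting because supercoiling helps several other transposases, but here it can hide activity completely. Later cutting cannot rescue a reaction that never occurred.
2. **Run equal supercoiled donor as a comparison.** Linear donor is the main condition even if integration works best with supercoiled targets, because the two steps can have opposite preferences. When protein is scarce, test topology ahead of metals or temperature. A thermophilic origin does not guarantee that heat will help.
3. **Include linear one-ended donor and the mutant protein in separate controls.** These expose bands that arise without true end joining.
4. **Start near 0.25 micromolar enzyme and sample several times.** Protein can aggregate at a few micromolar, and the best incubation must be found by testing.
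5. **Stop the reactions, then linearize the supercoiled sample.** This guards against unequal amplification.
6. **Amplify with the outward-facing primers.** Joining is usually too inefficient to see directly. Expect 140 + 190 base pairs plus a short spacer, or 336–338 base pairs if the spacer is 6–8.
7. **Clone the band and screen a few dozen colonies.** True junctions may be a minority. Compare each sequenced spacer with the donor flanks, since the end whose flank supplied it was the one attacked. Either end may be the attacker.
8. **If there is no junction, test integration of precleaved end oligonucleotides into supercoiled target.** This checks the protein independently. Include the whole subterminal binding site, because ends under about 25 base pairs may work poorly.

The topology advice has little evidence behind it, its mechanism is untested, and it may not apply to other enzymes or in cells. To measure the effect and separate relaxation from free DNA ends, compare linear, relaxed circular and supercoiled donors by quantitative PCR.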